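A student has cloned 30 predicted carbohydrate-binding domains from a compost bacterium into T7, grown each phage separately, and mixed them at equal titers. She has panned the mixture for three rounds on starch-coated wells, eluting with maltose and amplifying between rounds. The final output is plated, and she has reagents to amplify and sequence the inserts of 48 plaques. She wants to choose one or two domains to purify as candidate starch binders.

The customary approach is to pick plaques after three rounds, which fails when a binder starts too rare for modest enrichment to bring it into view. We can derive whether that applies here.

Suppose binding, elution and regrowth multiply a binder's numbers by a and everything else by b. Its odds, f/(1−f) at fraction f, then rise by E = a/b each round. Thus final odds = starting odds × Eⁿ, and n = log(final odds / starting odds) / log(E).

On glycan-coated wells, 10 to 15 is a tentative value for E, which a known binder spiked into insertless phage can check. At that pace, climbing from 10⁻⁸ to 10% takes six or seven rounds.

This mixture, however, has 30 equally represented members, so each starts at odds of 1/29. Even twofold enrichment gives odds of 8/29 after three rounds, a fraction above 20%. The chance of finding that clone, 1−(1−f)⁴⁸, is effectively one.

Three rounds are enough. She should sequence her plaques now, purify the most frequent domains, and test them for starch binding.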